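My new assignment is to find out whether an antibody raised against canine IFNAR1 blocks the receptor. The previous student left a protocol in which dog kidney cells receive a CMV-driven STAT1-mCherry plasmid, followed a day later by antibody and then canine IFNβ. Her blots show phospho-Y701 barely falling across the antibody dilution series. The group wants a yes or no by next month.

The strong promoter on a transient STAT1 plasmid is what catches my eye. At high abundance, STAT1 can be phosphorylated at Y701 without the receptor, so even a perfect blocker might leave most of that band. I don't know that dog cells do this. The evidence is slim, and some systems stay clean for unexplained reasons.

My main move is to repeat the antibody series on untransfected cells and read endogenous STAT1, including an isotype control. At each dose I'll calculate phospho over total STAT1 with IFNβ, divided by the same ratio without it. Real blockade should push that value toward one.

To interpret her blots, I need parental and IFNAR1-knockout cells, stimulated and unstimulated, given no plasmid, mCherry alone or graded STAT1 plasmid. I can't count on empty knockout lanes. Signal that tracks STAT1 dose there would implicate overexpression, whereas control-plasmid signal confined to parental cells would implicate secreted interferon. Using less plasmid might rescue her protocol, but that remedy is untested. I won't reject the antibody on the existing data.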